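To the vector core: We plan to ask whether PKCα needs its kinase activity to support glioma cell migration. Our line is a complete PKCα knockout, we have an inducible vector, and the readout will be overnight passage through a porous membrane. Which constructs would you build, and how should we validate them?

Interference from native PKCα is the common concern, but your knockout removes it.

The harder part is removing one function while sparing the rest, because functions share structure. In bacterial RNA switches, changes meant to prevent one fold can also spoil the hairpin that stops transcription, for unknown reasons, although its pairing is preserved. Similarly, an inactive kinase that looks intact could fail to restore migration through a second defect, and you would wrongly blame lost catalysis.

We would therefore build D463N and D463H, plus wild type and empty vector. Both mutants are primed and inactive, but D463N binds ATP over 1,000-fold more weakly than wild type and can behave differently in cells, while D463H can match or exceed wild type. Reports are mixed, so check your own system. Titrate ATP against each purified protein, compare turnover after activation, and assay migration at matched, endogenous levels. Don't claim that catalysis is required from one mutant's failure.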